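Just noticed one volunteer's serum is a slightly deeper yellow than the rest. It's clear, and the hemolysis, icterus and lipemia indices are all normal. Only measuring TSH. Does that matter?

No, that doesn't matter, so go ahead and run the TSH as usual. Serum normally ranges from pale straw to a fairly deep yellow, and a clear sample with normal indices gives no reason to expect interference.

The color is most likely from dietary carotenoids or a bilirubin level toward the upper end of normal. Neither will affect a TSH immunoassay at those levels, so there's no need to dilute, respin or redraw.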